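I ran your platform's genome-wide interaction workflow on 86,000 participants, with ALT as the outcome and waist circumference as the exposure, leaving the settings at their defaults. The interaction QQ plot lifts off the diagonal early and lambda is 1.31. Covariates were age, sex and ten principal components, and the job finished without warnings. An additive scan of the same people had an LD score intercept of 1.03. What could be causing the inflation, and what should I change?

My best bet is heteroscedasticity. ALT is right-skewed and its variance rises with waist circumference, which makes ordinary standard errors too small for interaction terms across the genome. Additive tests largely escape this, and your intercept of 1.03 argues against substantial stratification or relatedness. I would rerun with log ALT and robust (sandwich) standard errors.

These are the causes to consider, likeliest first.

1. The standard errors are model-based. Check the run log, as I can't tell from your description which kind was used, and this would not trigger a warning. If the output contains both robust and model-based p-values, you may only need to plot the other column. Also confirm that you plotted the interaction test, since the joint test includes polygenic main effects.
2. The scale or extreme values are driving the fit. Logging ALT reduces outlier influence and removes interactions that arise simply because effects are proportional. Remove implausible waist values and start with a minor allele frequency above 1%, because sandwich errors can themselves inflate tests of rare variants.
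3. The adjustment is incomplete. Confirm that waist is included as a main effect, then add a spline for it and its products with age, sex and the principal components. Include genotype-by-sex and genotype-by-age terms too, as waist tracks both.

To tell these apart quickly, regress ALT on waist and the covariates, and plot the residual variance by waist decile. A clear rise supports the first explanation. Then take about 50,000 pruned common variants and apply robust errors, the log transformation and the extra terms in turn, noting which brings lambda towards 1.

If inflation persists, restrict to unrelated people of one ancestry group and run LD score regression on the interaction statistics. An intercept near 1 with a positive slope suggests real polygenic interaction, which is plausible for ALT. PNPLA3 rs738409 makes a useful positive control, since its interaction with adiposity is well established and should survive these changes.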